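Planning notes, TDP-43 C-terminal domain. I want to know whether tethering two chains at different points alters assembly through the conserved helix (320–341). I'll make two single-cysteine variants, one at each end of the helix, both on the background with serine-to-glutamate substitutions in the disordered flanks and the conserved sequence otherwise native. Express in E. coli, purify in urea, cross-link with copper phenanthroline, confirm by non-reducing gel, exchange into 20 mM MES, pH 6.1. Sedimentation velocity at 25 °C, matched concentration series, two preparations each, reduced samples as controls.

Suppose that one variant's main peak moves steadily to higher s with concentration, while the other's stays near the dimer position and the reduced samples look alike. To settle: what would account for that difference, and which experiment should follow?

Let's follow a chain through the preparation. It starts unfolded in urea, acquires a partner, and regains its partial helix in MES. That helix forms locally and quickly, so we expect little memory of the denaturant.

Could the glutamates spoil it? They lie outside the conserved sequence, so they should mainly add repulsion, with modest effects at the helix ends. Both variants carry them, and one still assembles. They may shift the concentration needed, but are unlikely to create the difference.

Our chain also meets copper and oxygen, which could oxidise the helix's methionines and weaken association. However, one variant would have to suffer much more under identical treatment. Similar reduced samples argue against that, particularly if made from the cross-linked stocks, since thiol reduction leaves sulfoxides intact. Intact mass would confirm it cheaply.

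In the centrifuge, our dimer has hours to exchange partners. A steadily advancing peak fits rapid, reversible association, whereas fixed aggregates would sediment separately.

Tether geometry is therefore our likeliest explanation. One linkage leaves the helices able to recruit further dimers, while the other either holds them in an unproductive register or lets them pair internally. We should next compare HSQC spectra and carbon secondary shifts for both dimers and their reduced forms, starting at low concentration. Internal pairing predicts increased helicity and contact shifts that persist on dilution, while an unproductive tether predicts monomer-like spectra. Adding a helix breaker such as A326P to the assembling variant should suppress its rise in s.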